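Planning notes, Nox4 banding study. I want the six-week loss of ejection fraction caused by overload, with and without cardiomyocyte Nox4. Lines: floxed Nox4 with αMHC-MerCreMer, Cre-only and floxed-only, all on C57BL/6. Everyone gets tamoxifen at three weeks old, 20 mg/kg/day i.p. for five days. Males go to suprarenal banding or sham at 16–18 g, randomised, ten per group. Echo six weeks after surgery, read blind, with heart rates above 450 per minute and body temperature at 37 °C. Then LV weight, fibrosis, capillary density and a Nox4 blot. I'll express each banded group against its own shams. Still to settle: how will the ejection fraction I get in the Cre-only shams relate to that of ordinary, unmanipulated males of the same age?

My Cre-only shams will differ from untouched males in having the transgene, tamoxifen and a laparotomy. The combination I worry about is the first two, because activated MerCreMer can depress contraction without any floxed gene. That is mainly transient and dose dependent, with lasting fibrosis associated with heavier regimens. Mine is modest, and since the mice should reach 16–18 g at roughly five weeks, echo comes about seven or eight weeks after the last injection. A deficit would have to persist well beyond the usual few weeks of recovery, which seems unlikely.

Could juvenile tamoxifen or surgery leave a mark? Either may briefly slow growth, but ejection fraction is fairly insensitive to small differences in body size, and a sham imposes no sustained load. Controlling heart rate and temperature removes the main measurement differences. I shouldn't assume that sham normalisation cancels an interaction between Cre and banding, but my banded Cre-only group tests that.

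I therefore expect the Cre-only shams to have essentially the same ejection fraction as unmanipulated males of that age, within a few percentage points, at roughly 55–65% depending on the echo method. They are a sound baseline, and the floxed-only shams will reveal any residual Cre effect.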